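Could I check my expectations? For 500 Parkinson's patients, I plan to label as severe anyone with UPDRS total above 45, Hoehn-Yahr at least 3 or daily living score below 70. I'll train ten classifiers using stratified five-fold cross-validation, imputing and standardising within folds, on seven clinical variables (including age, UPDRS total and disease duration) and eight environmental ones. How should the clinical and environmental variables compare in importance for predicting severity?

Let's follow one patient's UPDRS total from the clinic to the importance plot. It gets copied to two places: the rule that makes the label, and the table of predictors. If it is 46 or more, the patient is severe by definition, and we then hand the classifier that same number. A tree needs just one split at 45 to recover those cases without a single false positive.

How much does that leave to predict? We are left with patients scoring 45 or less who qualify through Hoehn-Yahr or daily living. They would have to make up much of the severe group for the shortcut to be minor. All three scales track overlapping disability, so they are probably a minority, and we can count them before fitting anything. Imputing and standardising within folds doesn't help, because the label rule travels into every test fold.

Now let's follow an environmental effect. If an exposure worsens symptoms, it raises UPDRS, which pushes the patient over the threshold. Once the model knows UPDRS, the exposure has almost nothing to add, so even a real effect has its credit absorbed along the way. The same can happen to age and disease duration.

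So we should expect the clinical variables to win by a wide margin, with UPDRS first, very high apparent accuracy and environmental variables near the bottom. But we built that ranking into the label, and agreement among ten classifiers would only show that they all found the same shortcut. It cannot tell us that environment matters little. For a useful comparison, we drop UPDRS total from the predictors, along with any of its subscores, Hoehn-Yahr or daily living score. Then we compare clinical-only, environmental-only and combined models on the same folds. Performance will probably fall, and the remaining clinical variables may still lead, but that comparison would be informative.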